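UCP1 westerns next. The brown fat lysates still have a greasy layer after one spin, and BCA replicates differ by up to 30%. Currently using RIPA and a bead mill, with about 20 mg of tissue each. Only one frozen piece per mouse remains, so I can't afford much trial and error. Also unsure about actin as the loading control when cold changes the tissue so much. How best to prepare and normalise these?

Leftover fat is the likeliest cause of your BCA scatter, so rescue the existing lysates before touching the remaining tissue. Spin at 16,000 g or more for 15 minutes at 4°C, draw the clear middle layer out with a gel-loading tip, and repeat in fresh tubes until no film remains, usually twice more.

Run the BCA in triplicate at 1:10 and 1:20, with matching RIPA in the standards. Replicates within 10% and agreement between dilutions mean you're ready. If they still disagree, precipitate an aliquot with methanol and chloroform, redissolve in 2% SDS and assay again. Adding 2% SDS to the assay samples and standards also reduces lipid interference.

If you need fresh lysate, chip off half a piece on dry ice and use 300 to 400 µl RIPA with protease inhibitors per 20 mg. Mill in short, chilled bursts, leave on ice for 30 minutes and clear as above.

Normalise to total protein using Ponceau or a fluorescent stain, since cold can shift actin. Load about 5 µg on a 12% gel, expecting UCP1 near 33 kDa, and first check linearity with a pooled dilution series because it saturates easily. Adding VDAC helps distinguish more UCP1 per mitochondrion from more mitochondria. If you recorded depot weights, also calculate UCP1 per depot, which better reflects thermogenic capacity.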